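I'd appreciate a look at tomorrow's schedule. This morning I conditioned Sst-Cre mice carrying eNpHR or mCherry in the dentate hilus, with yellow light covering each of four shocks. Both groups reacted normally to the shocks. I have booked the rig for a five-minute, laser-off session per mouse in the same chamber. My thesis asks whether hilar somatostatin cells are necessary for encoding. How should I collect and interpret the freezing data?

The standard plan reads low laser-off freezing as failed encoding, but it misses memories that emerge only when the same cells are silenced again. Your light probably biased which granule cells were recruited, and recall may now depend on disinhibiting them once more.

Keep your booked session, but precede it with two shock-free tests, one in the conditioning chamber and one with new walls, flooring and odor. Start half of each group in each setting. Leave the laser off for two minutes, turn it on for three, and finish with two off. Match today's fibers, wavelength and power.

Take each animal's illuminated percent freezing minus its opening baseline, and compare eNpHR with mCherry in each setting. Plot 30-second bins, looking for onset within about a minute and a decline after the light ends. Add eNpHR mice shocked without light, which should show no rise.

Reversible, pairing-dependent freezing in either setting shows that a fear memory was encoded. If it appears only in the conditioning chamber, retrieval probably needs that context too. Not every lab sees this recovery, so let these tests decide for your mice.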